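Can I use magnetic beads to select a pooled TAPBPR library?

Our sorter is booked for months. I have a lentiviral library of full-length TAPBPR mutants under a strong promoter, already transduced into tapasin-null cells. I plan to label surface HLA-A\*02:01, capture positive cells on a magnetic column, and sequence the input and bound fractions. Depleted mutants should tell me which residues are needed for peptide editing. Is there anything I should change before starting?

**Best answer:** Beads can work, but rebuild the library first, with the TAPBPR luminal domain joined to the HLA-G transmembrane domain.

Your column will capture cells that display HLA-A\*02:01 regardless of how it got there. With its own anchor and tail, TAPBPR sits mostly in the ER and Golgi, where it appears to assist incompletely folded MHC-I through a forgiving interaction. Even TN6, an interface mutant defective in binding the folded molecule, restores surface expression there. Mutants that cannot edit could thus stay on your column, making essential residues look dispensable. The HLA-G fusion travels to the plasma membrane, and its rescue is lost with the TN6 mutations.

Pilot wild type and TN6 in each backbone alongside empty vector. Stain aliquots for a benchtop cytometer and compute (TN6 − vector)/(wild type − vector). Proceed if the fusion gives roughly zero, and expect a high value from your current backbone. This behavior is known from overexpression in a single cell line, so the pilot matters. Verify key residues afterward by peptide exchange with purified ectodomains.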